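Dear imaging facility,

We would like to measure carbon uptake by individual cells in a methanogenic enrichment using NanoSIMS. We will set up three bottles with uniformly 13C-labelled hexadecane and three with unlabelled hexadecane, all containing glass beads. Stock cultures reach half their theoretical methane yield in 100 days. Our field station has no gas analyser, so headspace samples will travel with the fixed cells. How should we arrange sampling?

Dear colleagues,

The only clock you have was set under different conditions from those you want to measure. When the process of interest runs slower than its reference, sampling on the reference's schedule makes it seem absent. Plant engineers see this when they harvest leaves at the peak of a quick fluorescent marker and find none of the bioplastic that a working pathway would eventually make.

Your stock cultures are the quick marker. Cells fixed from labelled bottles on day 100 could contain little 13C, leading you to count capable degraders as bystanders.

Although carbon isotope effects are normally slight, methanogenic growth on fully labelled hexadecane can lag by many weeks. This is unexplained, and we can't give a fixed correction for your culture.

Since you cannot follow methane on site, we suggest fixing the unlabelled bottles on days 90, 100 and 115, and spreading the labelled ones over days 105, 140 and 170. Take a headspace sample from each before opening it. We will calculate conversion and compare bottles at similar stages, treating any at the plateau cautiously because cross-feeding spreads the label.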